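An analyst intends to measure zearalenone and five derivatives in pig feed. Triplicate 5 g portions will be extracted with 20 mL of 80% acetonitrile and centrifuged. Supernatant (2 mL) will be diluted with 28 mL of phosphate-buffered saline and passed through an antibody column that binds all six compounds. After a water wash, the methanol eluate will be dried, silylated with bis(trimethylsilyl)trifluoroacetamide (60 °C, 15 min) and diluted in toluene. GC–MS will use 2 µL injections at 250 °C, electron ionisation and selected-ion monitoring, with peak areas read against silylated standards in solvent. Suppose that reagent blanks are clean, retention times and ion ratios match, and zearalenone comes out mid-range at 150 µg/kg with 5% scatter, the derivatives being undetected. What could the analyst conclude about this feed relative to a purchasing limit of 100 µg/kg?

The analyst could conclude that the feed contains zearalenone, but not yet that it exceeds 100 µg/kg.

The weakness is calibration against solvent standards with no internal standard. In a hot GC inlet, some silylated zearalenone can adsorb or decompose at active sites. Residual sample components cover those sites, allowing more analyte to reach the detector from an extract than from a clean standard of equal concentration. This usually inflates the result.

A net enhancement of 1.5-fold would make feed at the limit read 150 µg/kg. That is plausible for trace amounts of a large, silylated phenolic compound. Antibody cleanup reduces the matrix considerably, but little residue is needed to affect the inlet. Extraction and column losses push the other way, and neither effect has been measured, so they cannot be assumed to cancel.

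The quality checks do not resolve this. Reagent blanks exclude contamination, retention times and ion ratios support identity, and 5% scatter shows precision. All three portions would share the same bias.

The analyst should repeat the measurement with carbon-13-labelled zearalenone added before extraction and to the calibrants, or use standard additions to the feed carried through the whole procedure. The lot should be held meanwhile, and rejected if the corrected result exceeds 100 µg/kg by more than its uncertainty. The five derivatives can be reported as not detected, with their detection limits.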